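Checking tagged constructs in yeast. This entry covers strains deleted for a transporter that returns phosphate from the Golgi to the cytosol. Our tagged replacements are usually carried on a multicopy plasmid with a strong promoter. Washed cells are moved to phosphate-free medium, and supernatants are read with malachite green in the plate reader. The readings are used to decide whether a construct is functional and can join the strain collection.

Extra phosphate can reach the supernatant by two routes. Deletion cells apparently secrete what they cannot retrieve from the Golgi. Overexpressing cells can lose just as much, probably through a little transporter at the surface. The plate reader cannot distinguish these routes.

1. Integrate the construct under its own promoter, and check transcript levels in two independent isolates. This matters most, because the multicopy version may look inactive even when it works.
2. Assay both beside wild type and the deletion, dividing released phosphate by released plus cellular phosphate to allow for different stores. Accept the construct if release returns to normal.
3. Measure an unrelated solute, since general leakage also raises readings.
4. Image against a plasma membrane marker at fixed settings, because bright Golgi signal makes a faint rim easy to overlook.
5. Test the multicopy plasmid separately in wild type against empty vector. A rise there shows gain of function.

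Not every transporter does this, and the dose required is unknown, so check each one.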